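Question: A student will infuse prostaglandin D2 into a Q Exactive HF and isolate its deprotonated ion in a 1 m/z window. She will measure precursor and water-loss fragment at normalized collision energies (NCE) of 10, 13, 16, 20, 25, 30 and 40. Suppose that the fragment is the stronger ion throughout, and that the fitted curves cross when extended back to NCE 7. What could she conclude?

Model answer: Carry-through of fragments made in the source is not the issue, because the narrow isolation window excludes ions that have already lost water.

The weakness lies in projecting a trend through and beyond the bottom of a control's range. Such projection requires the last few settings to represent real decreases, yet that is where a machine may cease to follow its instructions.

If 10, 13 and 16 all produce one spectrum, fragmentation will appear to persist as the energy falls. She could put the crossover too low and exaggerate the ion's fragility.

Mediator breakdown curves on this instrument commonly have just such a plateau below about NCE 18. A limit on how little energy is applied may be responsible, and labile ions cannot be presumed to escape. She should locate the edge with replicates at 10, 18 and 20, extending the search if necessary. She should then retain one plateau point, sample closely above the edge, for example at 20, 22 and 24, and trust the fits only from there upward. With the fragment already dominant on the plateau, she should discard the value 7 and report the crossover as unresolved.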